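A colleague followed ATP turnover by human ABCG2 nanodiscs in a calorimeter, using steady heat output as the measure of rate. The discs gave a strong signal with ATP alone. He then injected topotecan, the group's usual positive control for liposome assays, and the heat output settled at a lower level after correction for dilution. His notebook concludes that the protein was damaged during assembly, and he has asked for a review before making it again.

Writing off these discs could waste a good preparation, because healthy ABCG2 in nanodiscs is expected to slow down with topotecan. Heat output, like phosphate release, averages over empty and occupied transporters: v ≈ (1 − f) × v_empty + f × v_loaded, with f the occupied fraction. Topotecan-bound cycling beats the sluggish empty cycle in liposomes but trails the rapid one in discs, probably because the drug slows closure.

The most useful next injection is 50 µM estrone-3-sulfate, final concentration, into a fresh aliquot. It should raise heat output even from this high baseline. He should run matched solvent, topotecan and Ko143 inhibitor injections on other aliquots, keeping the buffer identical and ATP plentiful. Stimulation by estrone-3-sulfate and suppression by Ko143 would support keeping the batch.

He should then titrate topotecan and compare absolute rates with those of proteoliposomes. Since the reversal has not been widely tested, he should also confirm it in a second reconstitution. Any claim about pumping will need a direct uptake assay.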